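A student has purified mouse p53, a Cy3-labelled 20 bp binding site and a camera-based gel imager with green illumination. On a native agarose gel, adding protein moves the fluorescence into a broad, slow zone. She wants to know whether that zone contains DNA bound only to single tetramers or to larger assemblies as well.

**How should she separate the complexes?** She should fix the binding reaction with 0.025% glutaraldehyde for 20 minutes and run it, unheated, on an SDS gel at 4°C. Native mobility alone cannot size them.

**Won't SDS release all the DNA?** No. Although glutaraldehyde reacts poorly with duplexes, some probe remains with the fixed protein. Unfixed and probe-only lanes let her confirm this with Cy3.

**What would reveal larger DNA-bound assemblies?** She should image Cy3, stain the protein and overlay the pictures. Fluorescent protein bands at multiples of the roughly 260 kDa tetramer identify them.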